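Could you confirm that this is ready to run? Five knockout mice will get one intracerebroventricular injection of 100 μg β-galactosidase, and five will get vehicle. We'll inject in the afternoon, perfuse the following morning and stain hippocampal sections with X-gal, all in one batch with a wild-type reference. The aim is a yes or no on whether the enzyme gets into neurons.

Most people would ask about background staining, but your vehicle-treated knockouts take care of that.

My concern is that a permanent verdict rests on one short wait. Whatever responds slowly gets sorted with the things that can't respond at all. This happens in typing Campylobacter fetus, where isolates that need five days to show hydrogen sulfide production are labelled non-producers at the standard three.

Overnight sounds sufficient given how quickly cerebrospinal fluid turns over, but that says nothing about accumulation inside neurons. Your sections would show mostly perivascular colour, and you could record a no for an enzyme that works.

Change the perfusion time before you start. With this dose, hippocampal neurons are still negative at 24 hours and stain at 48, possibly because movement through tissue is slow. The evidence is qualitative and the peak unknown, so take 48 hours as your minimum, and add a group at 72 to 96 hours if you can. Record neuronal and vascular staining separately, and regard blue vessels alone as undecided until you have looked later.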